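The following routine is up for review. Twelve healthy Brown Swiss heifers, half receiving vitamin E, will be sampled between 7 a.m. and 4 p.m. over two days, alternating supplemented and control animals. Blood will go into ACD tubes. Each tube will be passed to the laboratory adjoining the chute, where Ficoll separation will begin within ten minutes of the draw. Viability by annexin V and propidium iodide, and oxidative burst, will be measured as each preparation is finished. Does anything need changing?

This routine is sound. A sampling day that runs from morning to afternoon causes trouble when the early tubes sit waiting for the late ones. In heifer blood stored at 4°C, neutrophil viability after isolation slips from about 90% during the first three hours to about 80% at six, and burst weakens. That is why a batch normally has to enter isolation within three hours of its first bleed.

Here, every tube goes into separation within ten minutes of its own draw. The last heifer is bled nine hours after the first, but no blood spends those hours in storage. Whether waiting starts apoptosis or leaves cells too fragile for isolation, these samples have no appreciable wait in which either could happen.

The work can proceed in the order proposed.

1. Prepare the reagents and cytometer before the first animal enters the chute.

2. Bleed supplemented and control heifers alternately, so that both groups are spread across the day. Note the draw time on each tube as usual.

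3. Pass the tube next door and begin separation. ACD is suitable, and there is no reason to change it.

4. Complete each isolation by the same procedure and assay the cells as soon as they are ready.

5. For viability, leave out only debris, identify the neutrophils with CH138A and count those that take up neither annexin V nor propidium iodide. Run the burst assay with its usual unstimulated control.

6. Compare the supplemented and control groups as intended.

There is no need to squeeze the bleeding into a three-hour slot or arrange refrigerated transport. A comparison of fresh and stored tubes would add nothing either, because these samples are already the fresh ones. I approve the plan as written.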